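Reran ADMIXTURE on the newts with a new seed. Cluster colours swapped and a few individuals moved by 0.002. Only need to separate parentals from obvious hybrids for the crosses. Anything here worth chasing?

No, both are normal. Cluster labels are arbitrary, so the colours can swap between runs, and a shift of 0.002 just reflects the optimizer stopping at a slightly different point. It is far too small to affect separating parentals from obvious hybrids.

Keep either run, note the seed, and use known parentals to assign the colours. At K = 2, a reasonable rule is to take animals above 0.95 for one cluster as parentals and those between about 0.2 and 0.8 as clear hybrids, leaving the rest out. Then go ahead and set up the crosses.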